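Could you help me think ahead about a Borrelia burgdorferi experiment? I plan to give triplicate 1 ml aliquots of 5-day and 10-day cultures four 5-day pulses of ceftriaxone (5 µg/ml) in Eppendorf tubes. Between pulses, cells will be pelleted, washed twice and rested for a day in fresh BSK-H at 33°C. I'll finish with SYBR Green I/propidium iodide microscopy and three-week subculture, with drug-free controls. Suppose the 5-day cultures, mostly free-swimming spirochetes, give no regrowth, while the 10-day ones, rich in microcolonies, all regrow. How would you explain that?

I first wonder whether washing could masquerade as killing. Clumps pellet better than free spirochetes, so losses would not cancel between ages, and drug-free controls can replace lost cells by growing. Still, a dozen spins at roughly 80–90% recovery would leave about 7–30% of the cells. From roughly ten million, that alone comes nowhere near emptying a tube. It would matter only if recovery were very poor or the drug had already left just a handful alive.

What else differs besides clumping? The older cultures probably contain several to ten times more cells, and they meet the first pulse barely growing. Extra cells could tip a borderline regrowth result, but growth state should matter more, because ceftriaxone kills cells that are actively building peptidoglycan.

I would therefore explain the result as antibiotic tolerance in the stationary population. Pulsing works when survivors resume growth during the break and die in the next exposure. The young cultures evidently do so, whereas some older cells, plausibly within microcolonies, stay dormant through a one-day rest and recover during subculture. This requires no heritable resistance. To credit the microcolonies themselves, rather than culture age, I would compare intact and dispersed 10-day cultures at matched cell numbers.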